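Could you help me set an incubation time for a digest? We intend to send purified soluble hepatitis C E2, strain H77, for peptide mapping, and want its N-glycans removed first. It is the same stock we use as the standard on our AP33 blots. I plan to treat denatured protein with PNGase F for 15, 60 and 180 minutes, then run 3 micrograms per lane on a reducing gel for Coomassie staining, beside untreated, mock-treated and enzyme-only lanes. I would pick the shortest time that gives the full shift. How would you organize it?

Your design will work as written. The trouble with this digest comes when it is read by AP33 Western blot, where PNGase F-treated soluble H77 E2 gives no band even though the antibody does not require a glycan. You will be staining protein directly in the gel. Neither antibody binding nor transfer enters into that measurement, so the cause of the blank blot makes no difference to you.

1. Denature enough E2 for the three time points and the mock in one tube, following the enzyme supplier's instructions. Those four lanes need 12 micrograms, plus a little for pipetting losses. Keep another 3 micrograms untreated.
2. Cool the tube and add the reaction buffer and the recommended nonionic detergent, which keeps SDS from inhibiting the enzyme.
3. Set aside the mock portion, then add PNGase F to the rest. Make up the enzyme-only sample so that its lane will contain exactly as much enzyme as each digest lane.
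4. Incubate at 37 °C. At each time point, withdraw 3 micrograms of E2 and heat it in reducing sample buffer. Incubate the mock and the enzyme-only sample for the full 180 minutes.
5. Run all six samples with a size marker, then stain and destain.
6. Look for the broad band near 65 kDa to give way to one near 35 kDa, while the mock stays put. PNGase F runs at about 35 kDa too, so count only staining beyond that in the enzyme-only lane as E2.

Call the digest complete when the starting band and the intermediate species have disappeared and longer incubation produces no further shift. Take the earliest time that meets that description, and use it for the mapping sample at the same concentrations of enzyme and protein.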